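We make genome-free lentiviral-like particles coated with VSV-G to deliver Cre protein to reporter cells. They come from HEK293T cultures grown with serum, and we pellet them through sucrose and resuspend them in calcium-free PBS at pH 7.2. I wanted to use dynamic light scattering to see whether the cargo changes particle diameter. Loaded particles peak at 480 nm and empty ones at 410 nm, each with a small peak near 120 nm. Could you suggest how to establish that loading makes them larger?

Hold off on attributing that difference to cargo, because both large peaks may be clusters. VSV-G lentiviral vectors can self-aggregate to about 400-500 nm in neutral, calcium-free buffer once purification removes the serum proteins that disperse them. That evidence comes from one laboratory's vector, so test whether your particles behave likewise.

1. Measure both preparations, the diluent and an identically processed mock harvest. Fix the attenuation and measurement position, filter only the buffer, and compare correlation curves as well as histograms.
2. Calculate R as the large peak's intensity divided by the free-particle peak's intensity. Large objects dominate scattering, so R does not count particles.
3. Run the decisive test by adding 0, 1, 5 and 10% serum to aliquots, both undiluted and diluted tenfold. Count any carried-over serum, include matching serum blanks, and keep the pH below 7.4. Clusters should give way to a peak near 60-100 nm as serum per particle rises. Dilution in PBS alone is unlikely to separate them.
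4. Confirm dispersal, since serum's own scattering also lowers R. Pass spare aliquots through a 0.2 µm filter and measure scattering and p24 before and after. Dispersed material keeps its signal, whereas clustered material loses its large peak and may lose about half its p24.
5. Check that anti-VSV-G antibody and magnetic beads remove the large peak before calling any of it debris.
6. If a single 200 nm peak develops and the 10 nm protein peak disappears, suspect serum and calcium at raised pH. Test whether EDTA prevents it, and include particle-free medium.

Compare loaded and empty particles only at matched particle concentration, serum, pH, calcium and standing time. Serum itself scatters near 60 nm and could hide a small cargo effect, so use electron microscopy of individual particles for the final diameter comparison.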